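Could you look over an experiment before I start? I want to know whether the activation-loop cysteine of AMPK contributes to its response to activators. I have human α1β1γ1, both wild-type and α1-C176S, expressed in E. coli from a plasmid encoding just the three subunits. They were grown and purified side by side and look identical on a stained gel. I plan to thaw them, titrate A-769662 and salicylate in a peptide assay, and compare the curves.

Equalise their phosphorylation before you titrate anything. Even without an upstream kinase, wild-type leaves E. coli with roughly half or more of its β1-Ser108 autophosphorylated, whereas C176S is expected to have none detectable. This phosphate steadies the pocket that both drugs use. Your mutant would look unresponsive, and you might wrongly conclude that drug activation requires the cysteine. I would work in this order.

1. Look at your construct and make sure the substitution sits two positions beyond the threonine usually called Thr172, as numbering conventions differ.

2. Run both untreated proteins on the same blots, equally loaded, and probe for total α1, total β1, pThr172 and pSer108. Add a lane of CaMKK2-treated wild-type to show that the antibodies work. Your two stocks should have equal subunit signals and no pThr172, with pSer108 confined to wild-type.

3. Assay the untreated mutant with vehicle, AMP, A-769662 and both compounds. Synergistic activation by the pair tells you that it is functional, however weak its response to the drug alone.

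4. Incubate both stocks with CaMKK2 and MgATP. This is the step your comparison depends on, because once Thr172 is phosphorylated the mutant can autophosphorylate Ser108 too. Take a time course and choose a point where both sites have stopped rising in both proteins. Dephosphorylating both is also valid, though responses to either drug alone will then be weak.

5. Get occupancies by mass spectrometry if you can. Your mutation is close enough to Thr172 that it could affect antibody recognition.

6. Check that the CaMKK2-treated mutant now responds to AMP and to A-769662 individually, and then collect your curves. Differences that survive matching are the ones worth interpreting.

This behaviour has not been widely replicated, and wild-type occupancy may depend on your culture conditions, so measure it. Oxidation of the cysteine during expression might explain the autophosphorylation, but that idea is untested.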